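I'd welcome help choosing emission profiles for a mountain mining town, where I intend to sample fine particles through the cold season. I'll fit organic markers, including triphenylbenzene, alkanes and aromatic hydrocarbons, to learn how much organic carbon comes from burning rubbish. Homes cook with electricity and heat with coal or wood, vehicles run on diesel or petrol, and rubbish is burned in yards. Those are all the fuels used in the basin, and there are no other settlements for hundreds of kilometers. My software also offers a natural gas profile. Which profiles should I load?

Load coal, wood, diesel, petrol and garbage burning, and leave natural gas out.

A small gas source deserves attention where people actually burn gas. In chemical mass balance models of Kathmandu Valley winter air, which divide carbon by fitting source profiles to markers, gas accounts for only a percent or two of organic carbon. Removing it nevertheless lifts the garbage estimate by about half, with almost no change in fit statistics. In a town using piped or bottled gas, I would therefore keep that profile and compare runs with and without it.

Your fuel list settles the matter differently. Nobody in the basin burns gas, and there is no neighboring town to supply its smoke. You would be omitting a source that is absent, and a profile's presence in the software is no reason to use it.

Enter the marker concentrations and their uncertainties, fit your five profiles, and review the residuals as usual. Report the garbage contribution with its uncertainty, and go ahead without an extra gas run.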